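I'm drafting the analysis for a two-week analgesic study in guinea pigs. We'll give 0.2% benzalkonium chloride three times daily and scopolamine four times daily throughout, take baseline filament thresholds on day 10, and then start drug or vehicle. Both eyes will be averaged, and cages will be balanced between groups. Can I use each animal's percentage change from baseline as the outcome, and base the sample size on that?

Before calculating anything, consider what that denominator represents. Change from baseline is easy to interpret only if the starting value belongs to the condition being treated. When an injury passes through distinct phases, a score that straddles them mixes the transition with the treatment.

Yours would straddle them. Around day 10 these corneas scarcely respond, probably because of acute injury, so you would divide by tiny filament lengths or have no measurable threshold. Vehicle animals would then show huge increases in sensitivity, and even those on an effective drug could appear to worsen. A group difference might reflect altered healing as much as analgesia. More animals won't fix that.

Move the baseline to day 21, when numbness has turned into hypersensitivity despite uninterrupted dosing. Randomize once ulcers and edema have mostly resolved, dry eye persists and sensitivity is above that of saline controls. Treat on days 22–35, keeping both inducing agents going as you intended. Estimate variability from animals in that later phase, and compare drug with vehicle on the same days, because vehicle readings tend to drift toward the 60 mm ceiling. Count a return toward normal as analgesia only if the cornea hasn't deteriorated.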